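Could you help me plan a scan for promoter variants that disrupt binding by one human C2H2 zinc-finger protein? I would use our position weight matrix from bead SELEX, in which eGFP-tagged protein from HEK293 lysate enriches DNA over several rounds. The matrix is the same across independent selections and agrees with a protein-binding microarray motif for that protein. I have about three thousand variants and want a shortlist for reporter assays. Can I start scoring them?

Rejecting this matrix because it came from lysate would throw away a sound result. Source matters when you are still trying to obtain a motif: human C2H2 arrays succeed in bead SELEX under a fifth of the time from lysate, and about half the time from wheat germ extract. When both work, their preferences agree closely.

Your motif reproduces and a separate assay confirms it, so whatever causes those failures hasn't affected you. Score both alleles of each variant on both strands, rank the losses at strong matches, and take the top candidates into reporter assays.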